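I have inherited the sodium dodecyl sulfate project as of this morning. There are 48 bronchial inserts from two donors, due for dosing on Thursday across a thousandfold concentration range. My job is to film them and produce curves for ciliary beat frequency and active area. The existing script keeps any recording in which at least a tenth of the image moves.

This detergent could kill the top groups, and the script would not necessarily notice. Both outputs reflect pixel fluctuations, and both can rebound over mostly dead tissue. I need separate evidence of survival.

I'll run resazurin on every filmed insert. Anything below half the matched vehicle signal after blank subtraction, with high lactate dehydrogenase release, barrier collapse or cell loss as corroboration, gets reported as cytotoxic and enters neither curve. That boundary is provisional, so I'll check it against pilot histology, lock it, and also refit at 30%, at 70% and with everything included.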